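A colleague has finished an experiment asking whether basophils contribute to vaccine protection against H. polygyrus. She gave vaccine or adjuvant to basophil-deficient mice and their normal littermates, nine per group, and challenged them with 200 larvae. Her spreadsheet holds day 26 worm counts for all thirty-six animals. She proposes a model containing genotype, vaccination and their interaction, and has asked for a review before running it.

The natural first choice is the four-group interaction test, and it is the right one here.

That design runs into trouble when monocytes or macrophages are impaired. Unvaccinated CCR2-deficient mice can die with intestinal bleeding as larvae exit the gut wall on days 7–9, even though their vaccinated counterparts live and clear the infection. Such experiments need survival records, early sampling and a late comparison that can do without the vulnerable group. Her mice lack basophils, a deficiency not known to cause those deaths, and every animal challenged has a final count. There is no missing control group or selection of survivors, so she should proceed as intended.

1. Plot each mouse's burden by group, and check that the adjuvant-only littermates carry the load expected for this challenge.

2. Fit genotype, vaccination and their interaction. A negative binomial model often suits worm counts, although a group consisting entirely of zeros calls for a penalised or similar method. Report the interaction with its confidence interval.

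3. Express protection within each genotype as 1 − (vaccinated mean / adjuvant mean), using that genotype's own controls.

4. Confirm that basophils were reduced in the intestine, and check the dissection records or saved tissue for live worms in the wall. An empty lumen does not always mean that every worm has gone.

5. State that nine mice entered and nine were analysed in each group.

Clearly weaker protection in the deficient line would support a contribution from basophils. Strong protection in both lines, estimated precisely enough to exclude an important loss, would indicate that they are dispensable under these conditions. A wide interval would leave the question open. She has no need for an extra early cohort, a reduced dose or a substitute control group.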